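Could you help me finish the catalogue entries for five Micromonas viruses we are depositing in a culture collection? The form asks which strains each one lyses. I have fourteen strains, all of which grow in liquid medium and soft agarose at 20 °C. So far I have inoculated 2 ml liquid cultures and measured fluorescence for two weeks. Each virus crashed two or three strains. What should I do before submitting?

Test all fourteen strains in both liquid and agarose, keeping lysates, starters, light and temperature identical. In Ostreococcus, liquid cultures can miss lysis that plates reveal, and occasionally plates miss it instead. Whether Micromonas behaves similarly needs checking directly.

Repeat your liquid assay while embedding exponentially growing cells in 0.15% agarose. Add duplicate 3 µl lysate spots and score clearing on day seven. Retest mismatches with serial dilutions, looking for discrete plaques as evidence of propagation. List hosts by format in the catalogue, and enter double negatives as "no detected lysis".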